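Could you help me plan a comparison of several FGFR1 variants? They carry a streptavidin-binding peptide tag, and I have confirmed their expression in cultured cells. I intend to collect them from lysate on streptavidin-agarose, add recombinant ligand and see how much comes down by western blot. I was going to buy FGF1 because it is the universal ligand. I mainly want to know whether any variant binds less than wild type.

Buy FGF2 for the first experiment. FGF1 can bind strongly to streptavidin-agarose itself, even though it is the less basic of the two. Elution pools the ligand from resin and receptor, so weak variants look closer to wild type than they are. Once that background dominates, subtraction will not rescue the comparison.

1. Lyse roughly two million cells per sample in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. Sonicate briefly and spin out the debris.
2. Mix with equilibrated resin for one hour at 4°C, then rinse with lysis buffer followed by PBS.
3. Prepare a control tube with the same volume of empty resin.
4. Give every tube 5 µg FGF2 for one hour at 4°C. You need not add heparin.
5. Wash with lysis buffer containing 0.3% Nonidet P-40, and afterward with PBS.
6. Elute in Laemmli buffer and probe for FGF2 and FGFR1.
7. Check that the control holds far less ligand than the wild-type sample. If it does not, adjust resin volume and wash number before continuing.
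8. Calculate binding as (FGF2 on receptor beads − FGF2 on empty beads) / captured FGFR1.

Try lower doses before calling two affinities equal, since 5 µg in 500 µL is about 600 nM and could saturate both receptors. Remember also that a variant may bind in lysate yet never reach the cell surface.

These conditions rest on limited evidence and have not been optimized. The FGF1 background is unexplained and may differ with other supports, blocking or smaller doses. If you need FGF1, perhaps for IIIb isoforms that bind FGF2 less well, first test supports and blocking conditions with ligand alone.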